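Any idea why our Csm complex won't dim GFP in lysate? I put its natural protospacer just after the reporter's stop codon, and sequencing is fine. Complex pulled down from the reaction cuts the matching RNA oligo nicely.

The target position is the likeliest problem. Cutting after the stop codon leaves the ribosome binding site and entire coding sequence intact, so the message can keep making GFP until it decays. Your pulldown shows that the complex is loaded and active. Move the protospacer into the 5' UTR near the ribosome binding site or, better, in frame just after the start codon, avoiding new stops. Alternatively, use a spacer against early GFP sequence.

Two other causes are worth checking:

- The insert may be backwards, even with perfect sequencing. The mRNA must contain the same sequence as the oligo that gets cut. Check this on your map first, and flip it if necessary.
- GFP may accumulate before enough complex assembles. Keep the reporter to 0.5 to 1 nM, and compare synthesis rates with a nontargeting control. Giving Csm a head start is tempting, but it can erase repression by some complexes, so start with all plasmids added together.

To distinguish these, run RT-qPCR across the target and within GFP on DNase-treated samples. Losing the target amplicon while GFP RNA persists points to position, whereas losing neither suggests orientation or too little complex.

If the site must stay put, try adding the cognate Csm6, which turns target recognition into general RNA degradation. That requires active Cas10 and a target 3' flank that does not pair with the crRNA's 5' tag.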